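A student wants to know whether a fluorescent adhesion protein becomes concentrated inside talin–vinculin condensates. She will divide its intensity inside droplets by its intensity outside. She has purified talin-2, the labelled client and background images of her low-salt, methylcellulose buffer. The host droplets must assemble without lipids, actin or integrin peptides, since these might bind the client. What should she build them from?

Droplets arise when molecules make enough connections to form a network, so we can work backwards from that requirement.

First, talin supplies dimers, so its dimerisation domain must stay intact.

Second, something must connect those dimers. Vinculin's D1 fragment binds talin but produces no droplets, probably because it cannot link them. We therefore keep vinculin full-length.

Third, talin is autoinhibited, and nothing else here opens it. Vinculin must be open enough to engage it.

Fourth, two head–tail contacts hold vinculin shut, and either suffices to prevent condensation. The customary activating pair, N773A/E775A, weakens only one, whatever its activity in binding assays.

It follows that both must be disrupted. She should use human vinculin with N773A/E775A plus K944Q/R945Q/K1061Q, a sufficient set, though perhaps not the smallest.

She can titrate it with talin-2 at 1 to 6 µM each as a starting guess, imaging after an hour at room temperature. Adding A50I to block talin binding should abolish the droplets. She can then introduce the client and calculate its background-subtracted intensity ratio.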